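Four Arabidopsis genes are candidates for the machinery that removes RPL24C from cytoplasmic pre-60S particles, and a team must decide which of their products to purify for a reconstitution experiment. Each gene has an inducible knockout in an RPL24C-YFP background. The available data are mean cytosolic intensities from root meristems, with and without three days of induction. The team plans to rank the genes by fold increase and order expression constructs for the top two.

That ranking could discard the very proteins the reconstitution needs. To see why, write background-corrected cytosolic intensity as I = k(F + B), where F is free reporter, B is particle-bound reporter, and k is fixed by the imaging conditions.

Induction gives ΔI = k(ΔF + ΔB). A block makes ΔB positive, but ΔI is negative if the free pool shrinks by more. Arabidopsis RPL24C-YFP starts strongly cytosolic and does fade when release fails, so a true component could rank last.

Now suppose that F + B starts near zero. There is almost no signal to lose, and substantial trapping must raise I. We therefore want a normally nucleolar factor whose release requires RPL24C removal. YFP-NOG1-1 is the first choice, with that dependence inferred from yeast.

Put it into all four lines, verify dark uninduced cytosol, and calculate ΔI on day three at constant settings. Shortlist genes whose gain exceeds control variation, since the slim evidence supports direction rather than fine ranking. Before ordering constructs, confirm RPL24C, NOG1-1 and BUD20 enrichment in cytosolic 60S fractions by mass spectrometry normalized to total signal.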